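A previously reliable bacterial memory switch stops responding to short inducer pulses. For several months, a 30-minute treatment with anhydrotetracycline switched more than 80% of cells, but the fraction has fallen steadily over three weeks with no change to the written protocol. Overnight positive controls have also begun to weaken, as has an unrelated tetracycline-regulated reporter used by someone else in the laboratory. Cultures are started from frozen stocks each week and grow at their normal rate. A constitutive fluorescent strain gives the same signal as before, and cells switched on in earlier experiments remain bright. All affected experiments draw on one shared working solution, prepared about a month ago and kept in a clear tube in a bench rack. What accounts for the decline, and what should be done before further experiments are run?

The shared anhydrotetracycline has almost certainly degraded. It is light sensitive, and a month at room temperature in a clear tube explains the gradual failure of two separate systems while growth and fluorescence remain normal.

Prepare fresh stock from powder, typically 1 mg/mL in ethanol, and store small, dated aliquots at −20 °C in amber or foil-wrapped tubes. Make working dilutions on the day and shield cultures during induction.

Before resuming, split one culture and compare 30-minute pulses of old solution, fresh solution and solvent alone. Fresh inducer at the usual dose should restore switching above 80%. If it does not, try a new lot of powder, then check the shared medium. Notify everyone who used the tube, and repeat affected experiments, since their effective doses are unknown.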